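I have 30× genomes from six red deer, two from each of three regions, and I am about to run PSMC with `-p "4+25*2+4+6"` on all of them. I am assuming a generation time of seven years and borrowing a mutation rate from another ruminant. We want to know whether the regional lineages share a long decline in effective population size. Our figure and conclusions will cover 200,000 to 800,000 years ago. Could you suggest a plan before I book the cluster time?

Your settings suit this question. The interval pattern needs extra care when you interpret the young end of a curve, where PSMC can inflate one interval into a false boom. Splitting the first interval removes that spike in some genomes and creates one in others. For recent history, I would run your pattern alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` and keep the least spiky curve for each deer.

Your window, however, starts nearly 30,000 generations ago, well beyond the intervals at issue, so go ahead with the single pattern.

1. Mask repeats and sites with unusual depth, using the same rules for every animal.
2. Run PSMC on the autosomes and bootstrap each genome.
3. Plot your stated window, and look for a decline that spans several intervals in all three regions.

Give most of your attention to the borrowed mutation rate. Dates are proportional to generation time divided by the per-generation rate, so a rate that is twice too high halves them all. Report the timing under a plausible range of both values.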